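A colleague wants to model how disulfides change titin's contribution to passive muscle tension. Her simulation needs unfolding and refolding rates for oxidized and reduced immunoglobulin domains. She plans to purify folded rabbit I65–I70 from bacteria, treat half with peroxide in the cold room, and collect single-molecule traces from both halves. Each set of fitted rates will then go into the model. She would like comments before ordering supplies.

The order should include copper chloride, because the prediction depends on the oxidized sample really containing disulfides. Peroxide by itself closes few of this fragment's buried pairs, even given three days. Both sets of rates would mostly describe reduced domains, and the model could wrongly suggest that oxidation hardly affects tension.

She should instead incubate that half overnight at room temperature with 1 mM CuCl₂ and 0.3% hydrogen peroxide, omitting EDTA and reducing agents. Size exclusion should follow, along with intact-mass and aggregation checks for damage. The other half should be used fresh.

Most treated domains will then carry a bond, but some will not, so she should classify events by step length before fitting. To measure the bonded fraction, she needs pulls of about 170 pN that last long enough to unfold reduced domains, with delayed rearrangement steps set aside. Her write-up should also say that pairings made in the tube may differ from those in muscle.

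I recommend proceeding with the copper treatment and fitting the oxidized rates to the shortened events.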